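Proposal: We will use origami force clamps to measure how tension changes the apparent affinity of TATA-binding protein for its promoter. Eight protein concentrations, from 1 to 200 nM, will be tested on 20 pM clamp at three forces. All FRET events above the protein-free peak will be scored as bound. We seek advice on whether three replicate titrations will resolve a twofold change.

Review: Depletion of free protein is no concern, since even the lowest concentration is a fiftyfold excess. I am less comfortable with defining the response by a blank when the target sits on a scaffold. Whatever arises only from the combination of additive and scaffold escapes that blank, and returns faithfully in every replicate.

This protein and origami together give such a signal, at about E = 0.4–0.5, for reasons nobody has established. Your rule scores it as bound. The overestimate will be worst where true binding is scarce, so the loss of affinity under tension could be understated, however tight the error bars.

Please settle the assignment before the replicate count. Titrate the same labelled promoter without origami, in the same buffer and with the same burst selection, and include a cut-spring clamp for zero force. If the middle population is confined to origami with protein, and holds steady across forces and concentrations, model it as a fixed-area Gaussian and exclude it from the bound fraction. If it grows along the titration, investigate it without fixing it. Then use the scatter of the corrected pilot curves to choose the number of replicates.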